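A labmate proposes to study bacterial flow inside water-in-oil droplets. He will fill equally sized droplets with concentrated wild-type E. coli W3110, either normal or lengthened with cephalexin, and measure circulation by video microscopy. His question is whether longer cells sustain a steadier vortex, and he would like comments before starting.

Use Δflu, lacking Antigen 43, for both lengths, and verify dispersal inside the droplets. Cephalexin can leave wild-type W3110 far more clumped, so a changed vortex need not reflect length. The mutant has performed well in channels, although it is not a proven cure for drug-related sticking.

After matching washes, inspect both preparations at the highest volume fraction for the full filming time. Count clusters that stay joined, even among normal swimmers.

Longer mutant cells swirl less in 30 to 50 µm channels and equally in 8 µm channels. For droplets, measure the trend afresh using dispersed cells at matched volume fraction.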